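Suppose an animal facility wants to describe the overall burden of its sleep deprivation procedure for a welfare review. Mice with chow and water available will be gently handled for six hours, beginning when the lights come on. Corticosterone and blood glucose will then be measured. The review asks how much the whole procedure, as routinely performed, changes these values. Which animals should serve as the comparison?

Feeding controls matter when a change is to be attributed to sleep loss alone. Handled mice can become roughly 5% lighter while barely eating more, though laboratories differ and some see intake more than double. Such studies should check both measures, equalizing food for overeating and trying weight-matched fasted sleepers for weight loss.

This review, however, concerns the whole procedure. Any shift in eating or weight belongs to the burden being measured, and controlling it away would distort the answer. Use freely fed, undisturbed mice sampled at the same hour.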